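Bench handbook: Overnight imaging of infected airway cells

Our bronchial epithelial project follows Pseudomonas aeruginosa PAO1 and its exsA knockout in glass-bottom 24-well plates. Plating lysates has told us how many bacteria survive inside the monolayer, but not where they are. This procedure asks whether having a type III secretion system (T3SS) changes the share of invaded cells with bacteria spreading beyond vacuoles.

Location scores come from GFP-positive bacteria that survive antibiotic treatment. Inducing GFP afterward keeps dead bacteria dark, but arabinose induction can also curb secretion and spread, making PAO1 resemble the vacuole-bound knockout.

1. Give PAO1 a T3SS-promoter GFP reporter, which avoids induction. Give the knockout pBAD-GFP, because the reporter needs ExsA.
2. Pilot both labels in PAO1 and compare spread, since evidence covers only one background and construct. Also compare density-normalized gels of precipitated supernatants after 2 mM EGTA, testing PAO1 with and without pBAD-GFP, each with and without arabinose. Viable counts can miss secretion defects.
3. Infect at a multiplicity of 10. At 3 hours, supply medium with 200 µg/mL amikacin to kill external bacteria and propidium iodide to flag dead cells.
4. At 3.5 to 3.75 hours, bring knockout wells alone to 1% L-arabinose to light them up.
5. Image hourly from 4 to 20 hours. Score location in living, invaded cells, ignoring brightness because promoters differ.
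6. Attribute PAO1 results to T3SS-expressing bacteria, because T3SS-off vacuolar bacteria remain unseen.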